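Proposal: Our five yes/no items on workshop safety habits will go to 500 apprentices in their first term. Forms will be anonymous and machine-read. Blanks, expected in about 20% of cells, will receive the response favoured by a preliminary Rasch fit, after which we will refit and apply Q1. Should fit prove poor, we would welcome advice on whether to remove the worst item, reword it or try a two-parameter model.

Review: Before weighing those options, notice that part of the evidence will have been manufactured by a threshold. Whenever probabilities are cut into all or nothing, a gradual relationship acquires a jump. A test cannot tell whether the respondents or the analyst put it there.

Your filled answers will switch from no to yes exactly where an apprentice's estimated level passes the item's difficulty. The Rasch curve rises gently through that point, and refitting cannot make it follow the jump. Q1 will therefore lean towards rejection. You might sacrifice one of only five items, or adopt a more complicated model, to accommodate your own data handling.

The next thing to try is restoring the blanks. With a fifth of answers replaced by their likeliest values, expect a true Rasch model to fail around six times in ten, even if apprentices skip entirely at random. Fit the observed answers by marginal maximum likelihood, which keeps rejection much nearer its nominal level, and cross-check on complete forms. Don't substitute each person's rounded mean, which can pass Q1 while inflating reliability.

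If misfit persists, simulate from the fitted model, delete answers at your observed rate, both randomly and more often at low trait levels, and rerun everything. Alter an item only if its misfit exceeds what that procedure produces by itself.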